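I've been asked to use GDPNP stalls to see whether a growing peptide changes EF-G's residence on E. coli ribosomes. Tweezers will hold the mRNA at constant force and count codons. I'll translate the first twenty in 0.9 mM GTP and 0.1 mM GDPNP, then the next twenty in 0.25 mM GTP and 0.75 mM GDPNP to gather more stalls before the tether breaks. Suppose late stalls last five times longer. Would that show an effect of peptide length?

Changing tension along the message is the obvious worry, but the force is clamped.

The proportion of dead-end ligand to working substrate does change, though, and at just the point where my comparison divides. It's easy to think of that proportion as a lottery drawn once, when the enzyme binds. If the pocket can empty and refill during a stall, the lottery is drawn repeatedly, and the stall continues until substrate wins.

My early codons would have plenty of GTP to end each stall, and my late ones much less. A fivefold difference could come entirely from the solution, and I'd be announcing a signal from the nascent chain that might not exist.

Going from 1:9 to 3:1 GDPNP:GTP makes EF-G's long events several times longer, besides making them more common. Exchange for GTP on the ribosome is the probable explanation, although it is inferred from kinetics. So I'll keep each ribosome in one mixture for all forty codons, using 1:9, 1:2 or 3:1 at 1 mM total, with GTP-only controls. I'll time productive visits from unwinding to departure, correct for bleaching, and fit slow lifetime and slow fraction separately for each ratio and each half of the message. A lifetime that follows the ratio in both halves would support exchange. Only an early-to-late difference at the same ratio would give me reason to pursue the peptide.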